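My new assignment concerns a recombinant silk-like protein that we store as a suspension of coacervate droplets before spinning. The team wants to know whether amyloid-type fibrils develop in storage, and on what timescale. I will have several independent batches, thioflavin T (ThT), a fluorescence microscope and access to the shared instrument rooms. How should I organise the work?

Most people would stain the droplets and wait for them to brighten or deform. That misses amyloid in purified TIA-1 with single-stranded DNA, where fibrils form and the droplets look the same. It isn't established for silk-like proteins, so I must check whether my images track fibrils before timing anything with them.

I'll measure ThT across the whole suspension from mixing, against storage buffer with dye and, if we have one, a construct that condenses without fibrillating. For each batch that rises clearly above the controls and plateaus, I'll record the time to half-maximum. Fresh and stored portions will go for negative-stain electron microscopy.

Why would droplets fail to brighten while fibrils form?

The reason is unknown, even for TIA-1. The glow might mostly reflect viscosity. Alternatively, fibrils might lie mainly outside the droplets or account for little of their protein.

My decision needs none of those explanations. Conflicting results will mean another assay. Given a bulk rise and new fibrils, I'll tell the team that amyloid forms and quote the half-time.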